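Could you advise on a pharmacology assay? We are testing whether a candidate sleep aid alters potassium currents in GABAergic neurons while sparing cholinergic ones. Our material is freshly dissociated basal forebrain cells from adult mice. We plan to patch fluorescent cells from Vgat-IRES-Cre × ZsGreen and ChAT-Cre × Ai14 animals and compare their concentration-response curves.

Inherited reporters glow for life once Cre has acted, so your Vgat cross may also mark most cholinergic neurons and obscure the drug's selectivity. Instead, give adult Vgat-IRES-Cre mice about 30 nl of Cre-dependent fluorophore AAV in the target nucleus, and dissociate four weeks later. Your ChAT cross is probably as specific as virus already. Since reliability differs by lab and animal, check tissue sections first. Confirm Vgat RNA in virally labeled cells, and require ChAT staining in at least 95% of the ChAT cross's fluorescent cells.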